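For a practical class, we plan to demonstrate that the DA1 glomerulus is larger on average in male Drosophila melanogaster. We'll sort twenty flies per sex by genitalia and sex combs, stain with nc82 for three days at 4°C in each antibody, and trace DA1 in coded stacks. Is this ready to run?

Best answer: Measuring a predefined structure raises the question of whether it blends differing parts, much as a visual neuron's summed response conceals the shapes of its inputs. That happens in the fly protocerebrum. Standard compartments dilute the male-enlarged arch, ring, lateral junction and pars intercerebralis, which are visible in raw stacks and are the first places to look in a brain of unknown sex.

But you will already know each fly's sex, and you are claiming only an average difference in DA1. That glomerulus has its own visible border, and its enlargement in males is well established by this very kind of tracing. Run the class as planned, decode the stacks, and compare the two means.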